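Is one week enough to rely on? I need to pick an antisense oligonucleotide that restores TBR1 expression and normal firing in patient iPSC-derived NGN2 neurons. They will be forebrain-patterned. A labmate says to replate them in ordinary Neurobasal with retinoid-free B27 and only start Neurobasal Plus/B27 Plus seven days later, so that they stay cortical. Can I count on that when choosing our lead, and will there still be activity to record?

Yes. That wait prevents most of the posterior shift caused by immediate Plus, and you still get active cultures. With patterning and the delay, roughly 80% of healthy control neurons should stain for TBR1 two weeks after replating, with FOXG1 about the same. Starting in Plus would raise HOXA1 sharply and depress TBR1 mRNA, the very transcript you hope to restore. Follow your labmate's schedule for patient and control wells alike, introduce both Plus products on day seven, and select your lead from those cultures.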